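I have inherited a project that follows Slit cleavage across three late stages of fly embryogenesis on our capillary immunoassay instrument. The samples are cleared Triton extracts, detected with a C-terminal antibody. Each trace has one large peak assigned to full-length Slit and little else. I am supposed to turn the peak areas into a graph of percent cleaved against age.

My formula would be fragment divided by fragment plus full-length, but that requires comparable recovery and detection. The capillary sees only what dissolved, so I cannot plot an absent peak as zero cleavage.

Where should the peak be? On blots, some labs readily see about 80 kDa without collagenase, while others see little until collagenase uncovers about 40 kDa. Nobody knows why, so I must find out what our samples do. I will search both regions, allowing for different apparent sizes in capillaries, and add an N-terminal antibody. The roughly 150 kDa partner would indicate cleavage.

If both regions stay flat, I need fresh embryos from each stage. I will lyse some and extract their insoluble pellets in hot SDS. The rest I will dissociate gently, saving the medium and incubating washed cells with or without collagenase. Then I will assay every supernatant and pellet. A peak that needs digestion would suggest matrix retention, provided the enzyme cannot make it from soluble intact Slit. The graph will wait until I understand recovery.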